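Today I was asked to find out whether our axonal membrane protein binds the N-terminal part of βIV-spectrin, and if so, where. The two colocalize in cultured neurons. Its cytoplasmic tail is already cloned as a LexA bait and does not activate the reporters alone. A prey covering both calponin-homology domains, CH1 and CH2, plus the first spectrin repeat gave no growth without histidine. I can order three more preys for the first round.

Growth in this assay comes from bait and prey meeting in the nucleus and switching on HIS3. A blank plate can therefore mean that the site is missing, or that it is present but inaccessible. My instinct is to order CH1, CH2 and CH2 with the repeat. But the first helix of CH2 can inhibit binding in β-spectrins, and both CH2 constructs would inherit it. I need a prey that starts inside the domain.

First I will align βIV with mouse βII-spectrin and mark individual helices. Using βII numbering, I will order these equivalents.

1. Residues 185–411 omit CH1 and the first CH2 helix. This is the essential construct, since losing that helix can make a barely visible interaction strong. It keeps the remaining CH2, linker and repeat together in case the site straddles them.
2. Residues 169–411 restore the helix. This tests inhibition and covers a partner that needs intact CH2.
3. Residues 231–349 span the junction more narrowly. Our existing long prey already includes CH1.

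I will spot all four preys, with empty-bait controls, on 0, 1, 2, 5, 10, 25, 50, 100 and 200 mM 3-aminotriazole. Without this His3 inhibitor, weak and strong pairs can look alike. Tolerance will give me a ranking, but no affinity. I will also blot the weak preys to check expression.

If the first prey clearly beats the second at similar expression, I will infer masking. Cutting a fold can also make it sticky, so the next round must include equivalently truncated paralogues and bait point mutants. If the short fragment also binds specifically, it narrows the site to the junction region.

The helix evidence comes from βI and βII, so the matched pair is my check that it applies to βIV. Relevance in axons will need a separate experiment.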